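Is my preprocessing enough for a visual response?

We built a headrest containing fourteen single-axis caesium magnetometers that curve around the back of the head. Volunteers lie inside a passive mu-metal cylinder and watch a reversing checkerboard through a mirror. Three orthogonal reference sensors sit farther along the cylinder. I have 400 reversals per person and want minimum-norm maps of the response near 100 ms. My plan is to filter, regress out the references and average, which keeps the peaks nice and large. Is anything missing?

Best answer: Add first-order homogeneous field correction (HFC) provisionally, and judge it by signal-to-noise ratio (SNR). In a passive cylinder, plenty of nearly uniform interference can survive reference regression. Brain fields also look partly uniform across a headrest, so HFC may halve your peaks. The noise can fall much further, however, which makes peak size a poor guide.

1. Notch out the mains and band-pass to suit your response. Drop bad channels now, or HFC will spread their noise.
2. Regress the three references out of every scalp channel.
3. Stack the n remaining unit orientations into an n × 3 matrix N. Multiply the data by M = I − N pinv(N). This costs three dimensions, whereas second order would cost eight.
4. Replace your lead field L with ML, so that the model knows what was subtracted.
5. Epoch, estimate covariances, and whiten and invert at rank n − 3.
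6. Run the same channels and trials again without HFC.
7. For both versions, compute |peak mean − baseline mean| / baseline standard deviation at the sensors and sources, using windows fixed beforehand.

Keep HFC if SNR improves across volunteers and the maximum lies plausibly in visual cortex. Ideally, decide on one set of trials and report SNR from another. Also map the norm of each location's lead field, and distrust maxima where it is low, particularly at the headrest's rim.

The evidence for this benefit is narrow, so your own comparison matters. HFC can hurt if little interference remains, or if nearly parallel sensors see only one lobe of the field. For your target's lead field l, check that ‖Ml‖/‖l‖ exceeds the fraction of baseline noise retained. If you switch to a beamformer, compare again, because it may gain nothing.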